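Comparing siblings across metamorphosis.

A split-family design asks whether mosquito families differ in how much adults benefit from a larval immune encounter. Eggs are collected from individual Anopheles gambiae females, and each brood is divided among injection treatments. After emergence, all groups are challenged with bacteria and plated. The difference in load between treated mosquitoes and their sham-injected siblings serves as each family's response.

Families can be ranked only if the treatment produces a response. Heat-killed E. coli is easily standardized, yet may leave little except noise to compare. Use living cells, approximately 34,000 per fourth instar, which can reduce adult burdens to under half. Choose a tetracycline-sensitive strain so that a resistant challenge strain can be counted selectively. Protection appears to require material that endures into adulthood. Because this interpretation rests on narrow evidence, divide spare larvae among undegradable microspheres, killed cells, sterile broth and no injection. Among these, persistence predicts that only microspheres will protect.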